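Can a nerve look healthy while its connections fail? In ageing fly mutants that fly poorly, branches on the flight muscles often hold their length or grow while losing synaptic proteins. The usual stain marks membrane regardless. Evidence that a structure is present says little about its working parts.

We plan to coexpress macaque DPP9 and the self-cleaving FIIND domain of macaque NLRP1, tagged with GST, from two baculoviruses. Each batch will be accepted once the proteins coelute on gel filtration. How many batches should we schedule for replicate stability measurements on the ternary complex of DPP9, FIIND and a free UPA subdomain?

Acceptance rests on a sign that appears before assembly is complete, and such signs pass unfinished material.

| Fly | Protein preparation |
|---|---|
| Stained branch | Coelution |
| Intact synapse | Free UPA bound in DPP9 |
| Staining synaptic proteins | Measuring mass |

Every replicate could therefore describe the wrong species.

Human FIIND can stay assembled after cleavage, releasing too little UPA. It coelutes with DPP9, but the weak pair separates during SEC–MALS, which measures mass by light scattering. Labs' results are mixed, and for macaque this is only a suspicion.

Before scheduling replicates, prepare one batch as planned and one with a third virus encoding SUMO fused directly to UPA's first residue. Run both on SEC–MALS at 0.5–1 mg/ml. About 200 kDa indicates bare DPP9 dimer. Replicate only a recipe that gives a heavier species, near 250–265 kDa if macaque resembles human.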